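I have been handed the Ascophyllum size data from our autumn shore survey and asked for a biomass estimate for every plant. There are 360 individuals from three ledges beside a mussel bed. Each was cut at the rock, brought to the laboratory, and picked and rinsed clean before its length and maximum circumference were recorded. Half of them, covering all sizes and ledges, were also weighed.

Is the widest girth trustworthy here? It fails on tagged plants when mussels lodge in the canopy, since shells pad the bundle and freeing the shoots breaks plants that must be measured again. That would call for girth just above the holdfast. These plants, though, were harvested and cleaned before anyone taped them, so neither problem applies. I will use the more precise standard predictor, length times maximum circumference squared, fit log mass against its log for the weighed half, and predict the rest with a back-transformation bias correction.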